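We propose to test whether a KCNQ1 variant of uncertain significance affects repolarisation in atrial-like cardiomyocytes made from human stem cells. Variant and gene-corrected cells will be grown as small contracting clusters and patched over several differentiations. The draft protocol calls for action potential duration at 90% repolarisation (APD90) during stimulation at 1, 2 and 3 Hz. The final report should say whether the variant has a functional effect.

A quick verdict of "no effect" from the paced data could overlook a difference present during spontaneous beating. It could also rest on a biased sample, since clusters that repolarise slowly can stop following from roughly 2 Hz. The overlooked difference is documented for another gene, KCNH2, in immature N996I clusters of a single background that differ in which allele bears K897T. It therefore needs checking in these atrial-like cells, and the analysis will proceed as follows.

1. Register spontaneous APD90 and 1 Hz APD90 as the two primary outcomes, and adjust for testing both.
2. Begin every perforated-patch recording with a stable period of natural beating, with holding current off. Analyse this period as fully as the stimulated one.
3. Stimulate at 1 Hz where intrinsic beating permits, with pulses lasting 3 ms at 1.2–1.3 times threshold, and let APD90 stabilise. Treat faster rates as secondary.
4. Tabulate the captured fraction by genotype and rate, so that any loss of long-duration clusters is visible.
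5. For each condition, take the mean of no fewer than ten successive beats. Extract APD90, cycle length, upstroke velocity and the take-off voltage directly before the upstroke. The most negative diastolic voltage is not a substitute, as it can miss a difference at take-off.
6. Where longer APD90 accompanies slower beating, compare genotypes over overlapping cycle lengths, because rate alone could lengthen it. Use a correction formula only after validating it against the paced measurements.
7. If the genotypes separate only spontaneously, test whether pacing reduces their separation in the same clusters. Without a clear reduction, leave poor sensitivity open as an explanation and try monolayer field potentials at 0.8 Hz first.

The report will present both primary outcomes, and matching paced values alone will not be grounds for calling the variant functionally silent.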